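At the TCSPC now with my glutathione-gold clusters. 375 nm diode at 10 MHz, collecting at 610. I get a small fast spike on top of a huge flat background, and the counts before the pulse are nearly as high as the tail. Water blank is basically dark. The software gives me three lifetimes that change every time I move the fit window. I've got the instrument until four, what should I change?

Turn the repetition rate down to about 50 kHz. Glutathione-gold clusters typically have lifetime components of a microsecond or more, and your pulses are only 100 ns apart. The flat background is emission left over from earlier pulses, which is why the fits wander.

Set the time range to about 20 µs and run for a minute. The decay should flatten to the blank's level before the next pulse. If it doesn't, try 20 kHz and 50 µs. Keep detected counts below about 2% of the pulse rate (1,000 per second at 50 kHz) to avoid pile-up. That is slow, so use coarser bins and run your key sample first. If you have multichannel scaling mode, use it, since it allows much higher count rates.

Aim for 10,000 counts at the peak, fit with the fewest components that give flat residuals, and check that they survive moving the window. The spike could be scatter or real fast emission. A longpass filter around 450 nm will remove the scatter. Save fifteen minutes for an instrument response with that filter out.

If the driver won't go slow enough, trigger it externally or use a microsecond flashlamp.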